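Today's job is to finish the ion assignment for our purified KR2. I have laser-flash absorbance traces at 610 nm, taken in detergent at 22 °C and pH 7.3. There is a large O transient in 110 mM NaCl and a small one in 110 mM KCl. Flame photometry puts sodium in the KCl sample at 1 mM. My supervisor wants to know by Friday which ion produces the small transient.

I could use published rate constants to argue that the leftover sodium is enough. That would assume potassium does nothing, yet KR2 pumps it weakly at this concentration. Near neutral pH, 1 mM sodium by itself should leave O barely detectable. Potassium is my leading candidate.

What I most need is a sample with that same sodium and no potassium. I will use N-methyl-D-glucamine (NMG), a large cation the pump cannot carry. My three buffers will contain 110 mM NaCl, 1 mM NaCl plus 109 mM NMG chloride, and 1 mM NaCl plus 109 mM KCl, all at pH 7.3. I must avoid adjusting them with NaOH or KOH. Whatever the KCl sample shows above the NMG sample counts as potassium's contribution. Exchanging NMG for potassium in stages should make it grow.

Calling it transport takes whole-cell voltage clamp. KR2 pumps outward, so the test cations go in the pipette. If currents are too small, I will use trafficking signals on both termini. From a two-exponential fit after light-off, I will calculate the amplitude-weighted time constant, τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂). More substrate should mean more stationary current and a shorter τ until saturation.

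Should O vanish in NMG, I still cannot infer protons. Their test is an internal pH series from 6 to 9 at low sodium, with a known proton pump as the positive control. I expect flat stationary currents from KR2. If external acid cuts the current without slowing it, I will consider inactivation.

Finally, I will pair spectra with flash-induced currents at identical sodium and pH, weighting decay components by charge, Aτ. O can reappear at pH 9 with hardly any change in current kinetics.

Friday's answer will be provisional. Other groups' results are mixed, so I must check for a general salt effect with my matched buffers. Sodium's role at alkaline pH and very high-affinity proton transport remain open.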